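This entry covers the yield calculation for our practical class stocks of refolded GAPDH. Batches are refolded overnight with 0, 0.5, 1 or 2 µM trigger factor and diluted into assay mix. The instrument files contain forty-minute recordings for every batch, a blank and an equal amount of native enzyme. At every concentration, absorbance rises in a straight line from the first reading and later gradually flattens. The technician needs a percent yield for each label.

1. Look at the trace shape. Chaperone rebinding can delay the assembly of nearly folded subunits, causing upward curvature that requires a later fit. These traces start at their fastest rate, so that delay is absent.
2. Fit the initial straight portion as usual. Exclude the later flattening, because substrate depletion and product buildup lower the rate.
3. Write 100 × (batch slope − blank slope)/(native slope − blank slope) on the label. The blank removes background drift, and the native enzyme defines full activity.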